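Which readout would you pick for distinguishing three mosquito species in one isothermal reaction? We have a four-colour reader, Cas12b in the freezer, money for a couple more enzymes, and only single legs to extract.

I'd use multiplex LAMP with a differently coloured strand-displacement probe for each species, and keep the fourth channel for a shared mosquito control. Activated Cas12b cuts reporters regardless of which guide triggered it, so it gives you only one answer per tube. Spend the money on a warm-start Bst polymerase and labelled oligos.

Try assimilating probes on the loop primers in FAM, HEX, ROX and Cy5, if those match your reader. ITS2 is a good first target because its high copy number suits single legs. Start at 63 °C for 40 minutes with 8 mM total magnesium, 1.4 mM each dNTP and about 100 nM fluorescent strand with twice as much quencher strand. Validate each set alone, then combine at roughly a third of the usual primer concentrations, keeping the control weakest so it doesn't dominate.

Heat each leg in 20 µL of alkaline HotSHOT solution at 95 °C for 15 to 30 minutes, neutralise, and use 2 µL per 25 µL reaction. Clean the forceps between specimens, and include known species and mixed DNA to check for competition.

If the species differ by only a base or two, RNase H2-cleavable probes are worth the second enzyme. If one tube is negotiable, three separate LAMP and Cas12b wells are easiest to develop, and one leg gives enough extract.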